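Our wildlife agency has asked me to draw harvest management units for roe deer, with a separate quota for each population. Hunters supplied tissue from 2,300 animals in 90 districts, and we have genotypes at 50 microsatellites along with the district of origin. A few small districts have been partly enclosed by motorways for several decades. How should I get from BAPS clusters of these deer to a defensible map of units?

Secure the clustering before drawing boundaries, since an overlooked population would share its neighbour's quota and could be overhunted. The enclosed herds have probably diverged only slightly. Among so many deer, BAPS can miss them in run after run, because a maximum K that seems generous still forces a coarse start.

Begin by clustering districts as groups, and take the best log marginal likelihood as the mark to reach. Assigning deer individually can reproduce that very partition, so a poorer score on the same genotypes and model exposes an incomplete search. Repeat the individual analysis with the maximum at 100, then several hundred higher each time, until it reaches or clears the mark and further increases bring no gain. There is no proven universal setting. If you can, launch a search from the district solution as well. Should districts be heavily mixed, their score will be easy to beat, so rely mainly on raising the maximum.

Map the best partition, rule out clusters that are merely families, and combine the geographically coherent ones with census and movement data to define your units.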